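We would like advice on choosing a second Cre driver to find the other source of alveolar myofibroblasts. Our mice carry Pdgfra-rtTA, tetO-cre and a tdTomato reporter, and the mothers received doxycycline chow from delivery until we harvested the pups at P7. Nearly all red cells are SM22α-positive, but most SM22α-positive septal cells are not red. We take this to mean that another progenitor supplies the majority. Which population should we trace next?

Hold off on a second driver, because those unlabeled myofibroblasts may be Pdgfra-lineage cells that never recombined. Your pups depended on milk for their doxycycline and probably received too little, which would shrink the lineage's apparent contribution.

First, stain spare sections for PDGFRα and count what fraction of positive cells are red. The high SM22α frequency among red cells tells you nothing about that coverage.

Then repeat the trace with direct dosing. Use ordinary chow throughout pregnancy, and inject each pup intraperitoneally at P0 with 100 mg/kg doxycycline. A 10 mg/mL solution in sterile saline requires 10 µL per gram, given through a 30-gauge or finer needle. Keep the mother on 625 mg/kg doxycycline chow from then until P7, and include undosed controls of the same genotype.

The improvement over chow alone is not well quantified, so compare coverage between your two cohorts. If the unlabeled myofibroblasts largely disappear, incomplete induction explains them. A second source becomes worth pursuing if many remain when coverage is high.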